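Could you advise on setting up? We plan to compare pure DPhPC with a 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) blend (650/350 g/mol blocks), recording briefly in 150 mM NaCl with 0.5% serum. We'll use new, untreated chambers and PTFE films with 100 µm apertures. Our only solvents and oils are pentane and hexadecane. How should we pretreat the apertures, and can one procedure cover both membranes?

Most people would worry about serum breaking the lipid membrane, but 0.5% is well below the roughly 2% that DPhPC tolerates.

Giving two materials one treatment can also mislead, when it suits only one. Glial progenitors, for example, yield few dopamine neurons in a conversion recipe also used for fibroblasts, and do much better in a simpler one. The known counterpart for your membranes requires silicone oil: the hybrid reportedly leaks with a hexadecane/silicone mixture that DPhPC tolerates, making the polymer look worse than it is.

Your supplies contain no silicone, and your equipment has no earlier coating. Both compositions seal with hexadecane alone, so use one procedure throughout. Put a drop of 4% v/v hexadecane in pentane on each aperture and wait about two minutes. Then add buffer, form the membrane and let it equilibrate for five to ten minutes before recording as usual.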